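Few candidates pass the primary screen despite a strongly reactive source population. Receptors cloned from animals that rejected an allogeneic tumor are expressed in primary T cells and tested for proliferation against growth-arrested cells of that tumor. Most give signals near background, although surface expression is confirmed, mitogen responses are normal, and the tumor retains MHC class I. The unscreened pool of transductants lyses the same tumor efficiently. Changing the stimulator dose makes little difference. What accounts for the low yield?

Most likely the screen is missing functional receptors, because T cells can kill a tumor without measurably proliferating against it. Killing needs only brief recognition, whereas division needs sustained signaling, costimulation and IL-2. Many tumors lack CD80 and CD86 or suppress T cells, which may explain why more stimulators don't help, and a normal mitogen response doesn't exclude this.

Rescreen in parallel against the tumor and irradiated or mitomycin-treated splenocytes sharing its MHC haplotype, with syngeneic controls for each. Splenocytes supply professional antigen-presenting cells but miss tumor-specific antigens, so advance candidates that pass either assay. Let specific tumor killing decide, since splenocytes may also display antigens the tumor lacks.

Alternatively, use a short readout, such as CD107a and intracellular IFN-gamma at five hours, or CD137 or killing overnight. Start at 1:1 with untreated tumor, and gate on transduced CD8 cells. To improve proliferation against tumor, rest the cells first, then add 10 to 20 U/mL IL-2 and anti-CD28, or use CD80-transduced tumor.

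The pool's killing could also mislead, because a few potent receptors, endogenous alloreactive receptors or NK-like activity could account for it. Most cloned receptors might then be bystanders or incorrectly paired chains.

To distinguish these, test about ten failed candidates for killing and proliferation, including some that fail with both stimulators. Run the pool, mock-transduced cells and a known reactive receptor alongside, with a syngeneic control target. Killing without division confirms a readout problem, while equal killing by mock cells means the pool's activity is background. If only the pool and positive control kill, sort CD137-positive transductants after tumor exposure and recover their receptors.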